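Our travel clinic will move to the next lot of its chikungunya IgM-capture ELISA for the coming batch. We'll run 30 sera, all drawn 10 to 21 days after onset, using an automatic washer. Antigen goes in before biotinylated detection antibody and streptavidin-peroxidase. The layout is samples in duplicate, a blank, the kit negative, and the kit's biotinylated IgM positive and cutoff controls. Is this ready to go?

Best answer: People will ask whether you're bleeding patients before IgM appears, but by day 10 it should normally be detectable.

What catches my eye is that your known positive and your unknowns make signal in different ways. When a control has a shortcut, it goes on passing even if the longer path is blocked, and an inability to detect anything gets recorded as there being nothing to detect.

The shortcut here is the biotin on the control IgM, which recruits the enzyme directly. Your patients' antibodies have to go through antigen and detection antibody. I have no reason to think this particular lot is faulty, but if either reagent were, you could tell every infected traveller that the test was negative, with a formally valid plate to back you up.

So it needs an addition: a real, independently confirmed chikungunya IgM serum in every run, along with a negative serum. Pick one that is consistently positive but fairly weak, because a blazing positive can conceal a partial decline. Before switching, run 8 to 10 known sera, including negative, weak and strong ones, on the old and new lots side by side. Then write into your procedure that negatives are released only if the independent serum reads positive in that run. If it doesn't, hold the reports, retest with a working lot or another validated assay, and notify the manufacturer.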